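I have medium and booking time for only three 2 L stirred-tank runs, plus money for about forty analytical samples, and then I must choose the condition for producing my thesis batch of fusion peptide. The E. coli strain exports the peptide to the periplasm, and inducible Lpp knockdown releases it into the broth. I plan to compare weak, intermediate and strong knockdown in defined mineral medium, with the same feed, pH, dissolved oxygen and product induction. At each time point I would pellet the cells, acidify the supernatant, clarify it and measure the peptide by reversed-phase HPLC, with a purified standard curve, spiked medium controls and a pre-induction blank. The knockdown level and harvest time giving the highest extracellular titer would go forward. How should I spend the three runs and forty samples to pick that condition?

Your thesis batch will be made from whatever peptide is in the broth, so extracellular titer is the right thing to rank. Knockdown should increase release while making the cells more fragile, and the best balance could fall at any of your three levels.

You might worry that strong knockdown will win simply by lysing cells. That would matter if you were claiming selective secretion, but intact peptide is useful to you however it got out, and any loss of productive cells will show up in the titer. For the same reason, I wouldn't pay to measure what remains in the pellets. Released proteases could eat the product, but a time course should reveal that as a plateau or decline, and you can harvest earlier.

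But will the assay see released peptide equally well at all three levels? Lpp ties the outer membrane to the cell wall, and cells short of it shed vesicles that carry periplasmic contents. Some of your peptide may therefore be enclosed, and could be discarded when you acidify and clarify. That risk is greatest under strong knockdown, so your best producer could look like your worst. Spiked standard would not warn you, because it sits outside the vesicles.

Run each level once, but rank them with an assay that dissolves membranes. Heat untreated supernatant in SDS sample buffer and quantify the intact band on a Tricine gel against purified peptide. Give each run a pre-induction sample and six later ones, using 21 analyses. Spend nine on HPLC of matching early, middle and late samples from each run, and ten on standards. Choose the level and harvest time from the gel titers, trusting HPLC only where it agrees. If the winner shows a large gap between methods, expect its purification to need a step that frees the peptide.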